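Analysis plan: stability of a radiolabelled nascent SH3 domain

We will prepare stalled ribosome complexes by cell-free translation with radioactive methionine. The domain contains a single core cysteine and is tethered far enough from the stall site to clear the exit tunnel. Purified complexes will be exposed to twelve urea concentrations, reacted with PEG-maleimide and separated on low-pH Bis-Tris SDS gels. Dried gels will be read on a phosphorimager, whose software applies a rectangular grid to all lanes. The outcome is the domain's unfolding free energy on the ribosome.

**Band assignment.** Before integrating any counts, we will locate the peptidyl-tRNA at every urea concentration, using a series with no PEG-maleimide and matched aliquots digested with RNase A after incubation. SDS does not guarantee equal mobility here. Earlier exposure to moderate urea can make peptidyl-tRNA travel further, and this happens in the gel, whatever the detector. The default grid could therefore miss counts in the middle of the titration.

**Interpretation.** If undigested bands dip while the digests line up at the free-chain position, we will attribute the dip to the attached tRNA. We will not score it as a folding transition, proteolysis or chain release. Digests that fail to line up will prompt checks for incomplete digestion, protein breakdown and uneven running. Because the effect is known from a single protein system and its mechanism is unsettled, we will record its extent and whether it reverses at high urea.

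**Reactions.** Complexes will equilibrate at 10 °C for two hours or longer. Labelling will use 2 mM PEG-maleimide for ten minutes and will be stopped with excess DTT.

**Integration.** Regions drawn for individual lanes will replace the grid. We will accept a lane if its species are resolved and its signal is in the detector's linear range. The response will be f = labelled/(labelled + unlabelled).

**Model.** We will fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT], to estimate the folded baseline a, amplitude b and midpoint C. The denaturant dependence m will be held at the isolated domain's value, on the assumption that tethering leaves it unchanged. We will report mC. Points above about 3 M will be excluded without independent evidence of intact ribosomes, since peptidyl-tRNA can outlast dissociation.

**Validation.** We will compare labelling with circular dichroism on the isolated domain, and test whether a complex with a very long linker approaches that stability.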